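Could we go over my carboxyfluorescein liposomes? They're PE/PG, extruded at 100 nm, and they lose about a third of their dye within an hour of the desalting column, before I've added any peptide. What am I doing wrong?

My first suspect is an osmotic mismatch. Carboxyfluorescein at 50 to 100 mM, with the NaOH needed to dissolve it, contributes roughly 150 to 350 mOsm, so a dilute column buffer makes the vesicles swell and leak. Measure both solutions and add NaCl until the column and assay buffers match the dye solution.

If they already match, check these next:

- The pH may be low. Protonated dye crosses membranes, so keep the dye stock and buffers at pH 7.4.
- The lipids may be packing badly. POPE melts near 25 °C, so PE-rich mixtures can leak when chilled and rewarmed. Extrude at 35 to 40 °C and keep them above their transition. With DOPE, use 30% PG and add 0.1 to 1 mM EDTA, as divalent cations destabilise it.
- The lipid may be degraded or contaminated. Use fresh stock, dry the film under vacuum for at least two hours and use a column that has never seen detergent.

To tell leakage from carryover, follow fluorescence straight off the column, then add 0.1% Triton for the total. A high but flat baseline means free dye, which a longer Sephadex G-50 column will remove. A rise that stops with extra salt is osmotic.

Aim for under about 5% loss per hour. If leakage persists, switch to calcein, which is better retained.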